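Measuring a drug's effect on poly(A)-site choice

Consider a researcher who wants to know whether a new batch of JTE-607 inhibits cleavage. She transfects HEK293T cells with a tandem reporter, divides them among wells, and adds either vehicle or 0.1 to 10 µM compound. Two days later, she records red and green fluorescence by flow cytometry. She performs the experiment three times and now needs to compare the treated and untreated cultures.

These signals arise because proximal cleavage produces only RFP, whereas transcripts reaching the distal site also produce GFP. When different cell lines are compared, transient delivery can obscure their differences, and piggyBac integration is advisable. Here every well contains the same line, so transient transfection is adequate.

Take the median log2(RFP/GFP) of RFP-positive cells in each well, subtract the matching vehicle value, and plot the result against log concentration, treating the three experiments as replicates. A dose-dependent fall indicates that the batch inhibits proximal cleavage.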